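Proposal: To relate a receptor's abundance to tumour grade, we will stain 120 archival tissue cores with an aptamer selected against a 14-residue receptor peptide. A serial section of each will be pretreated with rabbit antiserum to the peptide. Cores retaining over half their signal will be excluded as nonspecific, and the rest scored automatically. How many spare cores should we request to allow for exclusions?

Review: That number rests on an exclusion rule which takes a shared antigen to mean a shared binding site. Independently generated reagents can sit side by side on one antigen, in which case neither displaces the other, however specific both are. Should your antiserum and aptamer be such a pair, genuinely positive cores will retain their signal. You could exclude nearly all of them, and the spares would go the same way.

Antibodies against a 14-residue peptide may leave a second epitope vacant, so retained staining cannot alone be labelled nonspecific. Schedule a pilot before requesting tissue.

Prepare antibody-coated protein A beads with and without 3 µM peptide, wash away free peptide, and add 1 µM aptamer. Wash, elute and count copies by real-time PCR. A ratio well above one supports simultaneous binding. On expendable sections, check that a 50-fold excess of soluble recombinant target suppresses staining by 250 nM aptamer but not by an unrelated one. If both tests agree, replace the antiserum rule with soluble-target competition, and estimate the spares from the exclusions that it produces.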